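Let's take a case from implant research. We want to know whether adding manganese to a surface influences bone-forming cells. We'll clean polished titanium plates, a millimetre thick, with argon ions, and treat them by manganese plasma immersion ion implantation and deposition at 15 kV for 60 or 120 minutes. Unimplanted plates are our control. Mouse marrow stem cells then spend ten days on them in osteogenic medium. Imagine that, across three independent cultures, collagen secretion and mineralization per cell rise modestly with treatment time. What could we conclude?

Your readouts presumably come from dyes that bind collagen and deposited calcium, so it is worth asking whether the plate could supply the signal itself. Manganese can bind alizarin red, and a modified surface can encourage mineral to precipitate from osteogenic medium. However, the treated layer is very thin and holds little metal compared with the calcium in a mineralizing culture. Neither mechanism readily explains a parallel rise in collagen. If the cells weren't responding, you would expect at most extra mineral staining with unchanged collagen. A cell-free plate in the same medium would measure that background.

Longer treatment also means more ion bombardment, which can change the oxide, wettability and fine texture. To explain your result, those changes would have to be biologically appreciable and keep growing between 60 and 120 minutes. At 15 kV, the modification is confined to roughly tens of nanometres, and polished plates should remain smooth on a cellular scale. Some contribution is possible, but the main progressive change is the added manganese, which can affect integrin binding and matrix synthesis.

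You could reasonably conclude that manganese implantation and deposition modestly enhances osteogenic matrix production by these mouse marrow cells, with a greater effect after longer treatment. Expressing it per cell argues against simply having more cells. Manganese is the likeliest driver, although the experiment doesn't distinguish released ions from the altered surface they come from. A matched inert-ion treatment would help with that mechanistic question, and better bone integration would need testing in vivo.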